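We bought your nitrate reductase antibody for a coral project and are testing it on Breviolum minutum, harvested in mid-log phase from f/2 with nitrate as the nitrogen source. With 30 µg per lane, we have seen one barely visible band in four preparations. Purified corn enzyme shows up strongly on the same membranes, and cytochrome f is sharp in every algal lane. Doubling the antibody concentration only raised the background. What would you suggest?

My best bet is that your cells contain very little enzyme. Breviolum growing steadily on nitrate often gives a faint or absent band, whereas the protein accumulates strongly when starved cells meet nitrate again. Your controls show that transfer and detection work. I would check these in order:

1. Induce the enzyme. Wash cells into nitrogen-free medium for four days, then add 500 µM nitrate in the light, without ammonium, which suppresses it. Sample at 0, 3 and 6 hours, process promptly, and load your usual 30 µg at the original antibody dilution. Look for a rising band near 110 kDa. Starved cells given ammonium instead should stay nearly blank.

2. It may be degrading, even though cytochrome f survives. Bead-beat cold with protease inhibitors, confirm breakage under the microscope, and compare with a pellet broken directly in SDS buffer and heated immediately.

3. The epitope may be poorly conserved. Send us the predicted B. minutum sequence for comparison with the immunogen. A poor match calls for a different antibody, probably a custom one.

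If induced cells are still blank, run an activity assay on fresh extract. Use 10 mM nitrate and 0.2 mM NADH, try NADPH in parallel, and detect nitrite with Griess reagent. Strong activity with almost no band points to the antibody, while little activity suggests expression or extraction.

Your corals will probably also need nitrogen depletion and a nitrate pulse, and may give a weaker, briefer signal. If the blot stays faint, use activity or targeted mass spectrometry for the coral work.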